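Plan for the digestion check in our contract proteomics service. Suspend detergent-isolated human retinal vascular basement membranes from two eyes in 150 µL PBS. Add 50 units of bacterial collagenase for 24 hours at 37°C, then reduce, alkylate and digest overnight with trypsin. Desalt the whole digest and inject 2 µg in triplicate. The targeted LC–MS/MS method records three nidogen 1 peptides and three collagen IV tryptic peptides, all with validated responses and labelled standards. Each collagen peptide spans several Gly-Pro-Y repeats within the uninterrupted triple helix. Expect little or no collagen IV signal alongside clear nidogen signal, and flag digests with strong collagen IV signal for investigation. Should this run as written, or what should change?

The membranes start as an insoluble network rich in collagen IV, so at first sight expecting almost no collagen signal seems odd. But bacterial collagenase cuts before glycine in Gly-Pro-Y repeats, and each monitored peptide spans several such sites. One cut anywhere within a peptide removes the mass my method looks for. The fragments stay in the tube, and some survive desalting, but they won't register in those transitions. The collagenase-resistant NC1 domain will yield tryptic peptides too, though I'm not monitoring any.

If the collagenase fails, does the collagen actually become visible? Uncut helix resists trypsin, and crosslinks could limit recovery. However, collagen IV has many interruptions, is subsequently reduced and alkylated, and gets an overnight digestion. With validated responses for these peptides, substantial surviving sequence should give a signal. Variable proline hydroxylation could shift their masses, but that belongs to the validation already done. Plain PBS supplies no extra calcium, yet there is no chelator, and the incubation is long. Poor enzyme activity is in any case what the flag is there to catch.

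Nidogen has no collagenous helix, so it should come through the first incubation with its tryptic sequences largely intact. No supernatant or pellet is discarded between enzymes, which means released nidogen still reaches trypsin and the desalting step. Collagenase contributes some of the 2 µg injected, but targeted detection of an abundant basement membrane protein should tolerate that dilution.

Finally, I consider whether an empty collagen channel could just mean a failed run. Lost sample or failed trypsin would remove nidogen as well, while an instrument fault would affect the labelled standards. Triplicate injections measure only analytical repeatability, which is enough for this check.

I'll run it as written. I'm confident that little or no collagen IV signal alongside clear nidogen is the right expectation, and that strong collagen IV signal deserves investigation.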